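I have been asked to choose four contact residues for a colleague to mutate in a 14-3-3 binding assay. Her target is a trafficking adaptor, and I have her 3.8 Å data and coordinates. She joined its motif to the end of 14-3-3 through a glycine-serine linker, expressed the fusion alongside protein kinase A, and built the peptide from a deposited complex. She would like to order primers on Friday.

My contact list depends on which residue carries that phosphate, and a copied model only assumes the answer. The kinase can apparently modify a linker serine lying just before the motif's arginines, and that stretch can bind backwards. The phosphate would look right while every contact I picked was wrong. I don't know how often this happens, so I will check.

First I will list the tail's serines and threonines, noting arginines two or three positions to either side, and calculate maps without peptide. Then I will trace to each groove from the conserved C-terminal tryptophans nearby, including symmetry mates. A candidate n residues along reaches at most about 3.5 × n Å between alpha carbons. A short gap could hide a loop, but continuous density with too few residues for her site would implicate the linker.

I will refine each feasible candidate identically in both directions and compare omit density and geometry. If they tie, I will tell her the contacts are unresolved and suggest a linker without serine or threonine.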